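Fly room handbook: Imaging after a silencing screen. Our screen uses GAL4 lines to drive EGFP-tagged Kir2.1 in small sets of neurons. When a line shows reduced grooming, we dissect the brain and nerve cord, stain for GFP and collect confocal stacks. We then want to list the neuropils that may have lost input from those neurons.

These images form wherever the tagged channel accumulates. Silencing a neuron can also reduce output from branches carrying too little channel to stain.

1. Co-express an unfused red reporter, because it fills branches independently of channel trafficking.
2. Confirm that both labels mark the same cell bodies, then compare their territories. Any mismatch must be checked for each construct.
3. List outputs seen with either label as potentially affected, since GFP alone may exaggerate selectivity.
4. Measure release with and without silencing before calling an output spared, because staining cannot show function.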